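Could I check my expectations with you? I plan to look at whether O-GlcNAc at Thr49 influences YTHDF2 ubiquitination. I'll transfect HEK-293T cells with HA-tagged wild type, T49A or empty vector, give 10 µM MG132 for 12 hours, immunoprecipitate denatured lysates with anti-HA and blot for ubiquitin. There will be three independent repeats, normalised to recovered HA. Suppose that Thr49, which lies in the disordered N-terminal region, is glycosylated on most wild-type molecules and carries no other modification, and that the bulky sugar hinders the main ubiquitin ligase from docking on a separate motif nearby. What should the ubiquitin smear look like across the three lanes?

Denaturing the lysate strips away binding partners, so the ubiquitin that comes down with anti-HA should be covalently attached to YTHDF2 itself. MG132 lets those conjugates accumulate, and normalising to recovered HA corrects for differences in expression and pulldown. The smear therefore reflects how heavily each version is ubiquitinated.

On your assumptions, most wild-type molecules carry a sugar that obstructs the ligase. T49A cannot carry that sugar but keeps the docking motif, so the ligase should reach it more easily.

Could the alanine itself alter ubiquitination? It would have to disturb a fold, remove another modification or change a residue that the ligase recognises. But the region is disordered, Thr49 carries nothing else, and the motif is separate. You aren't removing an acceptor lysine either, so loss of the sugar should dominate.

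I'd expect the empty-vector lane to be nearly blank, apart from any antibody chains at about 50 and 25 kDa. Wild type should give a modest smear running upwards from just above HA-YTHDF2, which sits at roughly 65 kDa, since some molecules lack the sugar and protection needn't be complete. T49A should give a stronger smear over the same range, with a higher ubiquitin-to-HA ratio across your repeats. The size of that increase depends on how effectively the sugar blocks docking, but the order should be T49A, then wild type, then empty vector.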